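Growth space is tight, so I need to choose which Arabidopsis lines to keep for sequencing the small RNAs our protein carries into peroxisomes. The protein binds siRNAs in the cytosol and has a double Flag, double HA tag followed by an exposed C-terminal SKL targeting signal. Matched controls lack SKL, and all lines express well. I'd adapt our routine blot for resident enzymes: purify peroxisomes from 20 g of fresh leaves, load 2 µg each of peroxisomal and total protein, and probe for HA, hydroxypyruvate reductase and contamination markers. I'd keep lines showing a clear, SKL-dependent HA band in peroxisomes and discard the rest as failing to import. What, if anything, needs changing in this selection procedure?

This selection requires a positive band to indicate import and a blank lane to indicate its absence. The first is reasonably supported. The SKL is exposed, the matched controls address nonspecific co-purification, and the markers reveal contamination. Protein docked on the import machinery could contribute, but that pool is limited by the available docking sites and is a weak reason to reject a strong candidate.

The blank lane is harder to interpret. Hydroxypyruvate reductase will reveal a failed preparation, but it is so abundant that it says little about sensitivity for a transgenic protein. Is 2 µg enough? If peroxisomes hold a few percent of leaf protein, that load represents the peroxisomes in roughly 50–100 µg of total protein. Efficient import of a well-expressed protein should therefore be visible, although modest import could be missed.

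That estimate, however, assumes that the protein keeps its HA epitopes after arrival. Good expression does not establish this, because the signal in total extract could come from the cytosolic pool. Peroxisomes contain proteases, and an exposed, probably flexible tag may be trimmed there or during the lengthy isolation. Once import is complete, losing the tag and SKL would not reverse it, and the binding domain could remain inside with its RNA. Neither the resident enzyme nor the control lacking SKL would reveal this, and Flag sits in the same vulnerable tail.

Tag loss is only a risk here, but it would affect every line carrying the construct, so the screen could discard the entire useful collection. The same concern extends beyond the tag, because the experiment may not need any part of the protein to persist. What will be sequenced is RNA. If the whole fusion were degraded or exported after delivery, its siRNAs could remain enclosed, and every assay for the protein would undervalue that line.

Argument alone cannot say which fate is likely. Experimental evidence on such fusions, though limited to very few proteins, shows that they can be abundant in total extract and deliver RNA well, yet be scarcely visible in peroxisomes. Antibodies against the protein itself also tend to give weak signals, which argues against simple trimming, although the actual mechanism is unknown.

I would therefore choose lines by SKL-dependent RNA accumulation. Reserve most of each peroxisome preparation for RNA, and measure a known bound siRNA by stem-loop RT-qPCR beside the matched control across biological replicates. The siRNA should be present in total extract from both lines, and the marker blots should show comparable recovery and purity, so that a difference can be attributed to targeting. Any line that passes stays for sequencing, even if its peroxisomal HA lane is empty.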